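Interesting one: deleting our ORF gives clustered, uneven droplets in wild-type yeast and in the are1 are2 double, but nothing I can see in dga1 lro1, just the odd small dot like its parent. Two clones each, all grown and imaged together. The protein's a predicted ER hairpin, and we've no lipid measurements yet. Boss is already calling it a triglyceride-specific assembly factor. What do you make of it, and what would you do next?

I think you have a real droplet morphology phenotype, but "triglyceride-specific" is premature. At 30°C the dga1 lro1 parent makes so few droplets, and such small ones, that even losing seipin looks mild. The are1 are2 result shows that the defect doesn't need steryl esters, but leaves open whether ester droplets are affected too.

I'd do the following, in order:

- Give the ester-only cells more to package. Grow them to stationary phase, 24 hours at 37°C in inositol-free synthetic medium, with a 30°C set alongside. Warmth raises steryl esters and droplet number. Include a seipin deletion, check viability, and trust a negative only if the parent gains droplets and the seipin mutant is clearly abnormal. Heat also alters membrane lipids and may not expose every gene's defect, so follow up at 30°C by overexpressing ARE1 or ARE2 from a GAL promoter for about 24 hours, with and without your deletion.
- Measure triglyceride and steryl esters by TLC in all six strains, since altered lipid amounts could themselves change morphology.
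- Complement the deletion, and tag the protein to see whether it sits at ER-droplet junctions.
- Test assembly directly by inducing GAL-DGA1 or GAL-ARE2 in a strain lacking all four acyltransferases, with and without your ORF, and following droplet appearance over the first few hours.

If abundant ester droplets stay normal while triglyceride droplets go wrong at a similar lipid load, your boss has a good case. If both go wrong, it's a general droplet factor. For now, I'd say it is "required for normal droplet morphology, independently of steryl ester synthesis".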